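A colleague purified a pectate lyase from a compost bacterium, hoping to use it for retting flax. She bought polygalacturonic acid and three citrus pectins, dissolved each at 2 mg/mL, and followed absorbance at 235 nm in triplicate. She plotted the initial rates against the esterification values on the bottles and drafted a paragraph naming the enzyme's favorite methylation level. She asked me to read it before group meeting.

Rates like these come from products whose extraction and processing changed chain length along with degree of methylation (DM). Lyases often run faster on shorter pectins, and size can predict activity better than DM, so her winner may just be the most fragmented product. Not every enzyme responds to size, so she needs to check hers.

She should measure number-average molecular weight (Mn) by size-exclusion chromatography against pullulan, and verify DM as moles of saponification-released methanol per 100 moles of galacturonic acid. With four products, she can compare only those of similar size. With about fifteen, she could regress rate on standardized DM, its square, Mn, galacturonic acid content and acetylation.

Her single high concentration could also hide a preference, because methylation often moves Km far more than Vmax. She should assay three similarly long pectins, near 0, 55 and 80% DM, from 0.01 to 2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. The paragraph can stand if the size-controlled comparison and the kinetics both support it.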